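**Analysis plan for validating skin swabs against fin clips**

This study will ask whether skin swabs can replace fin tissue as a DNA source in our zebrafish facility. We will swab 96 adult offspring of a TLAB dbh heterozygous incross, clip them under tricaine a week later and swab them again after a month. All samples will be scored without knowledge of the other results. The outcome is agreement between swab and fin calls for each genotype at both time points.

A complete set of samples comes only from a fish that lives through its clip. Roughly 24 of these adults should be dbh−/−, and such fish often die after the conventional 0.16 mg/ml tricaine while surviving 0.08 mg/ml. Support for this is limited to unsystematic observations of one allele on TLAB. Even so, routine dosing would risk both the animals and our final estimate of agreement in homozygotes.

All clipping will therefore begin at 0.08 mg/ml, with brief exposure and gentle handling. Because we cannot yet count on adequate depth in siblings, the operator will confirm loss of response before every cut. Depth, exposure time, recovery and deaths will be recorded while genotypes are still concealed.

Once the first batch is genotyped, we will compare those records across the three genotypes. Agreement will be reported alongside the numbers clipped and surviving in each group.

Insufficient anesthesia at any point, or an excess of homozygote deaths, will suspend clipping until the veterinarian has reviewed the anesthetic and handling. Otherwise, the remaining batches will proceed at 0.08 mg/ml.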